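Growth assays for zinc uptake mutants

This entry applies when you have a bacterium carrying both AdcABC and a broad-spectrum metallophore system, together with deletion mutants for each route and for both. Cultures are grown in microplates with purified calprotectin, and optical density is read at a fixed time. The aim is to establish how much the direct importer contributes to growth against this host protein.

1. Use wild-type calprotectin. The zinc-only variant leaves manganese and iron free, which appears to hinder zinc uptake by the metallophore. It can therefore give an adcA mutant a defect that native protein does not.
2. Hold the medium constant. Start with 38% tryptic soy broth in buffer, about 2 mM calcium, and 1 µM each of added manganese and zinc. Excess manganese could recreate the variant's problem.
3. Span doses from no inhibition to strong inhibition of the parent, because defects can depend on dose.
4. Subtract blanks and calculate R = OD(with protein)/OD(without) to correct for baseline growth. Report 1 − R(mutant)/R(parent) at each dose.
5. Check a null result with the metallophore and double mutants. A double mutant that grows worse than either single mutant reveals overlapping functions.
6. Report any site variants separately, because each creates its own metal environment. Evidence for the variant effect is narrow and its mechanism is inferred, so check your strain with both single-site variants at equal concentration if protein allows.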